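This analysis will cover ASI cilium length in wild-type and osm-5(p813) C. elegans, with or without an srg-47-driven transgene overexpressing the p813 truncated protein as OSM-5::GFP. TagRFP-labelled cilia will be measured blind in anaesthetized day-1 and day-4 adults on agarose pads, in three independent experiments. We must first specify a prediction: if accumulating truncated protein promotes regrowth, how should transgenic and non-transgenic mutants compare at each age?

Let's put the sizes and clocks side by side. A wild-type ASI cilium is roughly 5 to 7 µm long, and an osm-5 stump is roughly 2 to 3 µm. Regrowth of a micrometre or so is well above our optical resolution of about 0.3 µm, and leaves room below the normal length. By day 1 of adulthood, the transgene has had roughly two to three days to make protein, and by day 4 about twice that. If it supplies several times the endogenous amount, transgenic mutants should reach any required level earlier. Transport along a cilium takes only seconds, so over days the plausible limit is the supply of working transport complexes. Eventually the fragment's partners could run short, so we shouldn't expect length to scale with dose.

Could GFP be responsible for an effect? It adds about 27 kDa to a protein that must fit into a complex. However, full-length OSM-5 tolerates a GFP fusion and still travels in cilia. The fragment could behave differently, but the tag would have to remove most of its activity to cancel severalfold overexpression, and it is even less likely to create a cilium-building activity. We would revisit this after a null result, but it doesn't alter the prediction. We also measure length with TagRFP in every group, so the extra green signal won't make cilia look longer.

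We therefore predict that transgenic mutants will have longer cilia than non-transgenic mutants already at day 1, resembling older mutants. At day 4, non-transgenic cilia should have lengthened, and transgenic cilia should still be longer, or similar if recovery has plateaued. Both will probably remain shorter than wild type, which should change little. An advantage appearing only at day 4 would still support a role for the fragment, while suggesting that accumulation is slow or that another age-dependent change is needed.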